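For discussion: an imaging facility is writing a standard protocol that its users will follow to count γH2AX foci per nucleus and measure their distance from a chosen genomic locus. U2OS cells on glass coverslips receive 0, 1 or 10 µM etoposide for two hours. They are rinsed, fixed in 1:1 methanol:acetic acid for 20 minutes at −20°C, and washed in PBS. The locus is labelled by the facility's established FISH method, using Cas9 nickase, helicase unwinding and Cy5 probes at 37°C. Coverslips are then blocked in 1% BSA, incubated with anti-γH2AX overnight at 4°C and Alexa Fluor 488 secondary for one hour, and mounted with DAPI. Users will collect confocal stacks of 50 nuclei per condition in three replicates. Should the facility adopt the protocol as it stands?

We should start by asking whether anything after the drug could create foci. Cas9 nickase cuts DNA right at our locus, but the cells are already fixed, so they cannot respond by phosphorylating H2AX. The helicase unwinds DNA locally at 37°C, sparing us the heat denaturation that often spoils immunostaining. DAPI, Alexa Fluor 488 and Cy5 separate well. Foci may merge at 10 µM etoposide, but we have a lower dose to fall back on.

The fixative is harder to dismiss. It suits the FISH method, where we need accessible DNA, but γH2AX is a modified histone. Histones are acid soluble, and we are exposing them to 50% acetic acid with no crosslinking to hold them in place. Cold and a short exposure may limit extraction, so we cannot say the stain will fail. Still, an established FISH method tells us nothing about histone retention. Fixation without crosslinking can also shrink or flatten nuclei, which matters when we measure distances.

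Would our design reveal a problem? Complete loss of signal would be obvious, but partial loss could preserve a convincing dose response while removing the faint foci. We would then undercount and overestimate the distance from the locus to its nearest focus. Three replicates would simply repeat that bias, as would every user of the protocol.

So we should hold off adoption until we have run one pilot on sister coverslips at all three doses, comparing the full protocol with ordinary formaldehyde fixation and γH2AX staining. If focus counts, contrast and nuclear dimensions agree, we adopt it as written. If they do not, we develop a fixation that includes crosslinking and confirm that the locus still labels. I am confident the comparison is worth its few days, although the protocol may pass.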